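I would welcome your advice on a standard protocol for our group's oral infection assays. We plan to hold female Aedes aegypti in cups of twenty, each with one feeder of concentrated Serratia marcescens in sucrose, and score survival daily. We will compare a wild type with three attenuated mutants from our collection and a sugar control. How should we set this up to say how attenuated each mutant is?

The main change I would make is to go from five groups to ten, running each treatment with and without its own supply of plain water. Females on these suspensions die later when they can drink water, and the delay is far longer for some strains than for others. With one feeder, you would never see how much of a mutant's measured attenuation rests on that choice. Do not presume that all three mutants will respond alike.

Distribute one cohort of 5- to 7-day-old females among replicate cups, and remove sugar and water for 24 hours. Feed the bacteria in 10% sucrose at an OD600 of 80 on days 0 and 2. To verify that infection began, culture six guts per group on selective agar at 24 to 48 hours. Accept the run if each exposed group has four or more positives and the controls have none.

Calculate each mutant's survival advantage over the wild type within each condition, and give both figures. Write the ten-group layout into your protocol, and double your rearing to supply it.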